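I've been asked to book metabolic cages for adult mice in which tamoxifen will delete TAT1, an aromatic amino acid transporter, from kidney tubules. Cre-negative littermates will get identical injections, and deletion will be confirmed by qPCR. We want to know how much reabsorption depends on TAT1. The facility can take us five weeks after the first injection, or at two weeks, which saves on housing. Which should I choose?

The obvious worry is that tamoxifen itself alters the urine, but both groups receive it, so the comparison allows for that.

I'm less comfortable that we count something as gone once we have disabled one step in its supply. Such interventions often leave a working remainder, whose effects then get credited to something else. I remember that the secreted protein GDF15, made "uncleavable" by mutation, still appears at its mature size in one cell line, possibly through cutting at a second site. Anyone trusting the label could attribute the mature protein's effects to the precursor.

My remainder would be TAT1 made before the injections, sitting in long-lived tubule cells where qPCR cannot see it. I would credit its work to other transporters and underestimate its share. I don't know TAT1's lifetime, but the renal transporter LAT4 outlasts its mRNA by weeks. Its cortical protein falls only about 30% by two weeks, against 90% by five with a booster induction.

I'll take the five-week slot, repeat induction around day 28, and reserve a later fallback. Membrane blots of cortex, separate from medulla, in pilot mice at two, four and five weeks should show when loss approaches 90%. I'll also start isocaloric 18% and 40% casein groups by day 28, since normal chow may expose little, and repeat the cortical blot in the experimental animals.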